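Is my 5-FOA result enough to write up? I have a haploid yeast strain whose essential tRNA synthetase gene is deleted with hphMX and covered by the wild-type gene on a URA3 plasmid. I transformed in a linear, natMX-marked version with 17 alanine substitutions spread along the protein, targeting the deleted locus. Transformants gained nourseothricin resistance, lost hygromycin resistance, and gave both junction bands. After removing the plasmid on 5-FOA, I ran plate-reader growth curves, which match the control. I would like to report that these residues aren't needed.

You need one more result, which is the sequence of the entire gene from the cells that came off 5-FOA.

Although the locus was empty, your covering plasmid was present during transformation. Like the intact chromosome in a heterozygous diploid, it offers wild-type sequence that recombination or repair can copy over your substitutions. Drug resistance and junction bands would look identical either way. If the full mutant is dead, 5-FOA will also select for cells that lost the harmful changes or were otherwise rescued. There is no dependable rate for this, so check your own isolates.

1. Amplify the gene from genomic DNA of cured strains from several independent transformants.
2. Read all 17 positions, particularly those near fragment ends or far from natMX. Mixed peaks suggest a remaining wild-type copy.
3. Claim only the substitutions you find.
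4. If some repeatedly disappear, shuffle in the complete allele with its native promoter on a LEU2 centromeric plasmid. Sequence it after 5-FOA, and compare growth against wild type on that vector.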